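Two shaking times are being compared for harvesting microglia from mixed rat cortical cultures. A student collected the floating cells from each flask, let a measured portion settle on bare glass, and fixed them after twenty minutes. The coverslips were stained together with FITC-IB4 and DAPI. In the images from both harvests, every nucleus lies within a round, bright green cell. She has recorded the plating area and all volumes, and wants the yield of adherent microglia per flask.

Count the nucleated IB4-positive cells as usual and scale the count to the harvest volume. The justification follows from how a cell comes to be detected.

Suppose a field contains R round microglia and B branched ones, and the stain reveals fractions p and q of them. The observed count is C = pR + qB, while the true total is R + B. Round cells stain strongly, so p is close to one and the shortfall is approximately (1 − q)B.

That shortfall can be large in an intact mixed culture, where ramified cells may blend into the astrocyte layer and make q small. The evidence for this is qualitative, but it is the reason to base totals in such cultures on Iba1 or CD11b.

Here the cells are freshly settled on glass, and every nucleus already belongs to a round, bright cell. Thus B is zero and the shortfall vanishes. An antibody could not uncover additional microglia, because no unlabeled cells remain.

The calculation can therefore proceed in the ordinary way.

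1. Image at least ten random fields per coverslip at constant settings, choosing positions without viewing the lectin.
2. Set particle size and brightness limits against coded images counted by hand, and apply them to both harvests.
3. Count the positive cells, using nuclei to separate touching neighbors.
4. Divide the summed count by the total imaged area to obtain the density D.
5. Calculate yield as D × A × V ÷ v, where A is the plating area, V is the harvest volume and v is the volume plated.
6. Compare shaking times between sister flasks from the same dissection.

If she later counts microglia remaining on the astrocyte layer, she should check IB4 against Iba1 there. For these harvests, the lectin count answers her question.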